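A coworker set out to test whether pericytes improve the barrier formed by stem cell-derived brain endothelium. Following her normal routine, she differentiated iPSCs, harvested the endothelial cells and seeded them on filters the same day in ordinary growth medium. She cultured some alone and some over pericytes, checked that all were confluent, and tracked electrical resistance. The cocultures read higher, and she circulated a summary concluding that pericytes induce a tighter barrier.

Add 10 µM Y-27632 for the first 24 hours after replating, whether or not the cells have been frozen. This ROCK inhibitor helps them attach and spread, and her routine left it out. A monolayer can then look complete while delivering only half the resistance it could. Pericytes bring such layers back up, so her comparison cannot distinguish induction from recovery.

For the repeat, she should divide a single harvest and plate it with and without the drug. The next day, both sides of every filter should receive drug-free endothelial medium. Half of each set can then go over pericytes, which thus avoid exposure. She needs a week of daily readings on paired filters from at least three differentiations, each blank-subtracted and multiplied by filter area. Her summary should show absolute peaks as well as normalized curves.

If pericytes help only the untreated cells, lifting them to about the treated control, the conclusion becomes rescue. If they improve on a strong, steady treated control, her claim gains support. Either is possible, because the evidence is limited and small benefits remain plausible.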